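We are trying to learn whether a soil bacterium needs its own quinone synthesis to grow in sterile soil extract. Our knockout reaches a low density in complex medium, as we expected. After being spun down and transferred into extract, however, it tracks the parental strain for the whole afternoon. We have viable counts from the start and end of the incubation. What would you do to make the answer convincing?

Most people would add washes and replicates. Neither removes quinone already in the membrane, where it keeps working as cells divide. A starting content Q allows roughly log2(Q/Qmin) doublings, with Qmin being the minimum needed in extract. An eightfold surplus buys three doublings, possibly your entire afternoon. Weak growth in complex medium cannot exclude this, because demand there may be higher.

Put your effort into the starter culture. Check whether the knockout needs quinone in defined medium, then titrate to a dose that restricts yield while leaving cells viable. Prepare both strains at that dose and at a generous one. Inoculate each into extract with and without quinone, establishing the rescue dose separately. Count over more generations and watch for a plateau.

Failure of just the depleted knockout, corrected by quinone, suggests that synthesis is needed. Sustained growth alongside the parent means the deleted step is dispensable in extract. Such masking has been inferred in only one bacterium, so regard it as a possibility these cultures will test.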